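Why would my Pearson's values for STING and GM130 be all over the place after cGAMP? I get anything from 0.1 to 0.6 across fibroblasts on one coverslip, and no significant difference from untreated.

My best bet is uneven cGAMP delivery. It crosses membranes poorly, so one coverslip can hold both responders and untouched cells. Look at your highest and lowest scorers first: compact perinuclear STING in one group and reticular ER staining in the other means the spread is biological. If they look alike, suspect the measurement.

1. If only some cells respond, costaining for phospho-STING (Ser366 in human, Ser365 in mouse) or nuclear IRF3 should pick out the high scorers. Improve delivery with about 1 to 5 µM 2'3'-cGAMP in permeabilization buffer containing 10 µg/mL digitonin for ten minutes, then return the cells to medium. Give controls digitonin alone.
2. Pearson's may be missing real movement. GM130 marks the cis-Golgi, while activated STING also occupies the trans-Golgi network, so the signals can sit side by side. The value also depends on how much background you include. Make a GM130 mask, expand it by about 0.5 to 1 µm, and divide background-subtracted mean STING inside by the mean in the remaining cytoplasm. You can do this on your existing images.
3. Your time point may miss the peak. STING generally reaches the Golgi within 30 to 60 minutes, then moves to endosomes and is degraded over hours. Scattered puncta or fading signal suggest you're late, so try 0, 30, 60 and 120 minutes.
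4. Weak or nonspecific staining can pull correlations down. If Pearson's tracks brightness in untreated cells too, improve the signal without saturating it and check the antibody on STING-depleted cells.

Next time, include 1 µM diABZI for an hour as a cell-permeable positive control. A uniform response to it points to cGAMP delivery as the problem. If it also fails, blot for STING and phospho-TBK1 to check that the pathway works in your fibroblasts. Report the percentage of responders alongside Golgi enrichment across three independent experiments, since an average can hide a responding minority.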